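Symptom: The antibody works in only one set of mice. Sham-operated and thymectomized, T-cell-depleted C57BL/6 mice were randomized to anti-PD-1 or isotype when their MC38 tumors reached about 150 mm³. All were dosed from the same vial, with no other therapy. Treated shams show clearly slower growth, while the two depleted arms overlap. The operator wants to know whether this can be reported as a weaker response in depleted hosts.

Action: Analyze the experiment as designed, because nothing here suggests a fault.

Anti-PD-1 alone can conceal a host difference in two circumstances. Just-palpable tumors may respond in everyone, because even a depleted T-cell pool suffices. Advanced tumors may respond in no one, leaving no benefit to lose. In the latter case, prior chemoradiotherapy can help reveal the difference. Here, antibody alone has already separated the hosts, so there is no reason to add it.

Confirm depletion from the blood counts, and check that starting volumes were balanced. Fit log tumor volume in a mixed model with mouse-level random effects, and test the host × treatment × time interaction. Significance in shams and its absence in depleted mice does not replace that test. If the interaction supports the pattern, report reduced benefit in depleted hosts, with its confidence interval and the starting size.

Limit: Established MC38 tumors respond in some laboratories and not in others. Check the finding in an independent cohort, and disclose any other sizes you tried.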